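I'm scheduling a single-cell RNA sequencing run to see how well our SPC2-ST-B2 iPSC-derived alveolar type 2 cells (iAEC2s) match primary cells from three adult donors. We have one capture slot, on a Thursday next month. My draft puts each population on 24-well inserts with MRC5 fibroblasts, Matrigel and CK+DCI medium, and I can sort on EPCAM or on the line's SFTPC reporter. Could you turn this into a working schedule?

Giving both populations the same feeders is the usual way to be fair, but here it changes the cells you want to assess. At five MRC5 cells per iAEC2 in CK+DCI, your line loses SFTPC and NKX2-1 expression within a week, and a subset high in KRT17, KRT8 and CLDN4 appears. Its resemblance to primary cells would be understated.

Three Thursdays before capture, seed each primary insert with 5,000 sorted cells and 50,000 MRC5 cells, and do not passage them. One Thursday before capture, seed the iAEC2s without fibroblasts, at 10,000 per insert in 100 µL of 1:1 Matrigel and medium. They grow faster, so confluence should be similar.

On the day, collect live cells, adding EPCAM selection for the cocultures. Leave the reporter ungated, or you will discard evidence of drift. Include uncultured cells from all three donors.

Expect your iAEC2s to be more proliferative and less mature, and remember that feeders and culture time also contribute to differences. Take the MRC5 cells out of the iAEC2 arm and keep your booking.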